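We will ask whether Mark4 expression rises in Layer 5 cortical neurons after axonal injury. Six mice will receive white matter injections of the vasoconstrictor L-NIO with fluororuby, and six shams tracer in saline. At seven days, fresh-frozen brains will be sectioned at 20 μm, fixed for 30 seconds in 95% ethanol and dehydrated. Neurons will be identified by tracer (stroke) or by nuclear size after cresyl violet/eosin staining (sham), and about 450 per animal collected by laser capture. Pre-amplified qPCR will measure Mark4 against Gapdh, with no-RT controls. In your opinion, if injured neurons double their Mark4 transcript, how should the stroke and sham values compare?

The measured quantity is Mark4 relative to Gapdh in everything captured, so a doubling will survive if injured neurons supply most of the RNA and the reference stays reasonably steady.

A 20 μm section will include some glia and neuropil beside, above or below each target. However, Layer 5 pyramidal somata are large and rich in RNA, and they lie away from the white matter lesion where gliosis is strongest. As a rough illustration, if contaminants supplied 10 to 25% of both transcripts and did not change, a true doubling would read as 1.75- to 1.9-fold. Reducing it to 1.2-fold would require about 80% of the baseline signal to come from other cells, which is implausible for individually captured neurons. Gfap and Mbp measurements could confirm comparable purity.

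The groups are also selected and handled differently. Tracer identifies neurons projecting through the lesion, whereas nuclear size picks large neurons generally, and only the shams are stained. Brief staining can cost some RNA, but normalisation cancels losses shared by both transcripts, particularly with short amplicons of similar length. To hide the effect, staining or neuronal subtype would have to shift the Mark4-to-Gapdh ratio itself by nearly twofold. Nothing given suggests that, and comparing stained with unstained adjacent sections would check the staining component.

Stroke samples should therefore show higher normalised Mark4 than shams, close to twofold and probably slightly less, at roughly 1.7- to 2-fold. That corresponds to a Mark4-minus-Gapdh ΔCt about 0.8 to 1 cycle lower in the stroke group.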